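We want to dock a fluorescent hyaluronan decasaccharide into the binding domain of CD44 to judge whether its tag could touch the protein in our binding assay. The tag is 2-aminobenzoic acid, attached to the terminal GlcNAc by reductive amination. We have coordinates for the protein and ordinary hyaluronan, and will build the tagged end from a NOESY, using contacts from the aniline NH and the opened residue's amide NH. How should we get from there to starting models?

A hasty model could misplace the tag, because a NOESY at the customary pH 6 may lose aniline contacts to exchange. Before docking, follow both NH signals from pH 6 to about 10, in small steps above 8.5. Expect the best balance near 9.4, where the amide can persist despite generic predictions. That figure comes from a single compound, so collect wherever your weaker signal is best. Confirm that proton and carbon shifts barely differ from those at pH 6, since otherwise the geometry may not apply to your assay. Then fit an ensemble to the linker's NOEs and couplings, and dock every member.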